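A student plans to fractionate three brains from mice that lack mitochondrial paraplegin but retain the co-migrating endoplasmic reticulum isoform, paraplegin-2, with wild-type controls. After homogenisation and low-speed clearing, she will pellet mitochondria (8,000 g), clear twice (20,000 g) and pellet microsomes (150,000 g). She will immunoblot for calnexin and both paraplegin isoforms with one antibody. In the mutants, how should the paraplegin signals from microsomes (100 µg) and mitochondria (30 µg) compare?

The mutant microsomes should show a paraplegin band, while the mutant mitochondria should show little or none. The microsomal band is paraplegin-2, which these mice still make and which sediments with the calnexin-rich endoplasmic reticulum membranes at 150,000 g.

Because the isoforms co-migrate and share an antibody, one might wonder whether mitochondrial fragments in the microsomal pellet could supply that band. This would require those fragments to contain paraplegin, and in the mutants they have no mitochondrial isoform to contribute. Any fragments that escape the two 20,000 g spins therefore cannot create the signal, even with 100 µg loaded.

The 8,000 g pellet is crude and usually contains some endoplasmic reticulum, so a faint band in the mutant mitochondrial lane is possible and should be accompanied by calnexin. The smaller load of 30 µg will make it fainter still. Wild-type mitochondria, by contrast, should give a strong band at the same loading, confirming that the mutant lane is weak because the mitochondrial isoform is missing.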